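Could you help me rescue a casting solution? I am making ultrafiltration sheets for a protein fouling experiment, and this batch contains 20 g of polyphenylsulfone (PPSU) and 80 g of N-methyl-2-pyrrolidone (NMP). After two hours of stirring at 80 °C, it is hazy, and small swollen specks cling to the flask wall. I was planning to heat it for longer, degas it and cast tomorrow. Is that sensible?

Haze with swollen specks arises when solvent has entered the polymer grains but has not finished dissolving them. A viscous layer forms around each grain and slows the process, so two hours at 80 °C can easily be too little.

Heating would be the wrong remedy if this 20 wt.% PPSU solution also held 10–15 wt.% Pluronic F127. That mixture separates on warming, and it is cleared by chilling to about −16 °C and returning only to room temperature. Your flask holds just PPSU and NMP, so that cause is absent and your plan is right.

1. Stir vigorously at 120 °C for about 5 hours in a fume hood, keeping moisture out.
2. Inspect a thin layer against a light, and continue heating if specks remain.
3. Degas in the closed flask at 60 °C for about 12 hours.
4. Cool to room temperature, confirm that the solution is clear and smooth, and cast as usual.

If haze outlasts the specks, check the ingredients for water or insoluble dirt.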